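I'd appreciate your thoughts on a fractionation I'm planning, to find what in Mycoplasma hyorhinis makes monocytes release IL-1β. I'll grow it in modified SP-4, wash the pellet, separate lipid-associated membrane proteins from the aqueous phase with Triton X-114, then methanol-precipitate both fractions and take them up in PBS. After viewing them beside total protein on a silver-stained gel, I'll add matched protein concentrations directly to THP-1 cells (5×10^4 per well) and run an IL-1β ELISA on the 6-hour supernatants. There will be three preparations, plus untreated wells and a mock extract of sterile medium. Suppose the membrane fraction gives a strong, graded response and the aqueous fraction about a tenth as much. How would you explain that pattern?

Let's follow the activity from the culture to the well. We start with an organism that has no cell wall or LPS but carries abundant membrane lipoproteins. Washing removes most of the medium, and the mock extract checks what the medium and reagents contribute. Triton X-114 then draws acylated proteins into the detergent phase, leaving most soluble proteins in the aqueous phase.

Could DNA or RNA travel with the lipoproteins and take the credit? Both are strongly hydrophilic and favour the aqueous phase, which is our weak fraction. The traces left in the membrane fraction would have to be extraordinarily potent, yet we add them without transfection, so they reach cytosolic sensors poorly. That is an unlikely explanation.

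At the methanol step, proteins precipitate while most detergent and free lipid are discarded. Could enough Triton remain to lyse cells and spill pro-IL-1β into the ELISA? Unprimed THP-1 cells hold little precursor, so lysis alone would give little signal, and the mock extract should expose substantial toxicity. In PBS, some hydrophobic protein may stay undissolved, but that would tend to lose membrane activity. Finally, matching protein means we compare activity per microgram, rather than total yield.

We would therefore conclude that the IL-1β-inducing activity is enriched in the lipid-associated membrane proteins. Most likely, lipoproteins signal through TLR2 to induce pro-IL-1β, with NLRP3 and caspase-1 supporting its release. The small aqueous response fits incomplete partitioning of these potent agonists or weaker soluble stimuli. TLR2 blockade or lipase treatment would be the natural next test.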